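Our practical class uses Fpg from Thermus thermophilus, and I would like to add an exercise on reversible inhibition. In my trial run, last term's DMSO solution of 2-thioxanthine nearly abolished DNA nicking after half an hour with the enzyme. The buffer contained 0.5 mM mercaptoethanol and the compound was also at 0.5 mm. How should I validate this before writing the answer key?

Most people would vary the substrate and draw a Lineweaver–Burk plot, but irreversible zinc-finger oxidation can produce a convincing uncompetitive pattern. Your solution may contain the disulfide of 2-thioxanthine, which forms in DMSO and inhibits Fpg where the pure thione does not. One equivalent of mercaptoethanol offers little protection.

Have the solution analysed by LC-MS, and compare its effect with that of fresh, reduced compound prepared without DMSO. Add a nicking reaction containing 2.5 mM TCEP, five times your compound concentration.

Then watch for zinc loss. Combine 5 µM Fpg, 100 µM of the metal indicator PAR and compound at pH 7.5, omitting EDTA. Record absorbance at 500 nm for sixty minutes alongside solvent and no-enzyme blanks, convert with zinc standards and fit A(1 − exp(−kt)). Compare k with mercaptoethanol, with TCEP and with neither.

Your enzyme may differ from its few characterised relatives. If zinc and activity fall together and TCEP preserves both, confirm oxidation by non-reducing mass spectrometry and choose another inhibitor for the class.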